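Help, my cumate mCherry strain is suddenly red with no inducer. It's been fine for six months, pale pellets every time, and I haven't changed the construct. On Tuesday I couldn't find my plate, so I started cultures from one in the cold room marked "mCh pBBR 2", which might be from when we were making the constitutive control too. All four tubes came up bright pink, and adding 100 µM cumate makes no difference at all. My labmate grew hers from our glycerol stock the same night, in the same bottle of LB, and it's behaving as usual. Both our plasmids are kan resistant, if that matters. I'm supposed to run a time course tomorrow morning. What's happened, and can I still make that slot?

You almost certainly picked up the constitutive control, and yes, you can still make tomorrow. That explains the colour and the lack of cumate response, and kanamycin would select either plasmid. A repression mutant on the old plate is less likely, and the fix is the same.

- Tonight, inoculate two or three LB plus kanamycin overnights straight from the glycerol stock your labmate used, provided it's the same construct. Her uninduced culture is a good backup. Streak a fresh plate too.
- In the morning, check that a pellet is pale, dilute 1:100, and allow about two hours to reach your usual induction OD. Keep an uninduced control throughout.

Discard the pink cultures and set that plate aside. If you want to identify it, colony PCR across the promoter region or plasmid sequencing can wait until afterwards.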